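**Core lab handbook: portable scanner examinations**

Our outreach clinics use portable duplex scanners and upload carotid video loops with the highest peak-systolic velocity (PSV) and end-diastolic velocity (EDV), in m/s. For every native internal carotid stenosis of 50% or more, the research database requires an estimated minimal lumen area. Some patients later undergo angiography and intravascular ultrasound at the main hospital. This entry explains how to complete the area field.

1. Set aside near-occlusions, heavily calcified plaques and patients with contralateral stenosis of at least 50%, because this procedure is not established for them.

2. Measure the entire lesion length, L, in millimetres, in its longest diastolic view. This is the essential step, because longer lesions run faster at equal area and velocity alone exaggerates their tightness. Obtain a second reading, since duplex lengths are unvalidated.

3. Compute area in mm² as both 0.31 × L/(PSV − 2.02) and 0.12 × L/(EDV − 0.63). Recheck large discrepancies, which may reveal measurement errors.

4. Omit any estimate whose denominator is negative or near zero, or which exceeds the normal distal lumen, because it is unstable or implausible.

5. Mark lesions below about 7 mm, since length has no demonstrated effect there.

6. Label areas as approximate, so that nobody chooses treatment from them alone.

7. Audit locally, because other laboratories' experience varies. Refit velocity against angiographic length divided by intravascular ultrasound area. In separate patients, confirm that this beats velocity alone and removes length-related error.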